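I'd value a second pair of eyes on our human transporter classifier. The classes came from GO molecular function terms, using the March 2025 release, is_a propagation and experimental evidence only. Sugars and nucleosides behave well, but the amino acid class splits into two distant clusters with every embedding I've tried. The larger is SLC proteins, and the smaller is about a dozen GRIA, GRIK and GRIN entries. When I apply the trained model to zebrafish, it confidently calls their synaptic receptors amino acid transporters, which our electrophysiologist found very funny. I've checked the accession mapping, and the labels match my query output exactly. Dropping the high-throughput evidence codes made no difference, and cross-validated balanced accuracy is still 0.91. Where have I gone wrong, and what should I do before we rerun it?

Your labels are wrong because of a faulty link in GO, and the model has learned them faithfully. The 2025-03-16 release places glutamate-gated receptor activity (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171). GRIA, GRIK and GRIN are cation channels, which bind glutamate without transporting it. Evidence codes support only the link between protein and term, so sound experimental annotations propagate into the wrong class, whatever your evidence filter. Cross-validation uses the same labels, so 0.91 can't expose this.

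Before rerunning, I'd do the following:

1. Confirm the path by tracing GRIA1 from its direct annotations to your class term in your March 2025 files.
2. Subtract GO:0004970 and its descendants from the class's allowed terms, and document the rule. Rebuild from direct annotations, since propagated ones may already carry the error, keeping proteins with independent, valid transporter support. If any receptors remain, including GRID entries, look for a curation error or a retained NOT qualifier. Report the link if it persists in the current release.
3. Keep the receptors as hard negatives or a channel class, so the model learns to reject them.
4. For every class, check that each contributing term means the substrate crosses the membrane, then list the proteins by family and inspect the oddities. If many turn up, build the labels from TCDB and curated SLC substrate assignments instead.
5. Retrain with whole families or sequence clusters held out, since paralogues can flatter the score.

Then regenerate the zebrafish predictions, checking that the receptors drop out while the SLC amino acid transporters remain. Judge the fix by that, since balanced accuracy may barely move.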